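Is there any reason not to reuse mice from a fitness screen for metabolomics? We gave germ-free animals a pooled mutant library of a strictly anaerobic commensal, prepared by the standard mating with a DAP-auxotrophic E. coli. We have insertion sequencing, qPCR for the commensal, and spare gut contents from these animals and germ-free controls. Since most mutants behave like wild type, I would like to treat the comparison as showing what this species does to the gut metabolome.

Libraries like yours begin as a dense mixture of two species, and the pool is whatever gets scraped off the selection plates. The E. coli usually shares the mutants' resistance, so its removal depends on DAP starvation. Leftover DAP, cross-feeding or loss of auxotrophy could let some through. Carryover into mice can occur, although its frequency and metabolic impact are not established. Your qPCR would miss it, as would insertion reads mapped only to the commensal.

You can reuse the samples once you have made two checks.

First, plate the culture used for dosing aerobically, with and without DAP. Colonies confined to the DAP plates suggest donor, and colonies on both suggest an escapee or something else.

Second, however that turns out, profile your existing gut DNA by shotgun sequencing. Run germ-free material, extraction blanks and a donor spike beside it, and verify E. coli hits by culture and donor markers.

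If only the commensal appears, proceed and quote your detection limit. Otherwise, report both loads as a mixed exposure, and reproduce the key differences with a pure culture before assigning them to your species.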